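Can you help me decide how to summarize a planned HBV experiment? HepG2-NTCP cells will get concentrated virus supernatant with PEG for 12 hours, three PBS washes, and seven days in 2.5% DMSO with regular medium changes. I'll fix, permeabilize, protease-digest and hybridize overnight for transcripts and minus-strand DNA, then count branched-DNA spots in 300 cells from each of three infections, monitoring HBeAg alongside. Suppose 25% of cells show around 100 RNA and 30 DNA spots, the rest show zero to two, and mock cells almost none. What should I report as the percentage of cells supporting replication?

If I imagine this number turning out wrong despite clean mocks and rising HBeAg, I would first suspect leftover inoculum. PEG deposits virus on cells, and washing never removes it all. Mock cells cannot reveal that, and HBeAg cannot tell me which cells are infected.

But how much carryover would I need? After seven days of medium changes, a quarter of the cells would have to retain about 30 DNA and 100 RNA targets each while their neighbours retained almost none. Inoculum particles mainly carry DNA, and although some contain RNA, they are unlikely to produce that RNA-rich, sharply divided pattern. Residual input is a much better explanation for the zero to two spots.

I also wonder whether the positive cells might transcribe without copying their genomes. Thirty minus-strand spots is well above both that apparent background and the few cccDNA copies expected, so reverse transcription is the natural explanation. An entry-blocked or entecavir-treated well could confirm this, but my reading does not depend on it.

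I would report about 25% of cells supporting replication at day seven, defined as cells clearly above background for both RNA and minus-strand DNA. I would state the thresholds, give the spread across the three infections, and score cells with zero to two spots as negative.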